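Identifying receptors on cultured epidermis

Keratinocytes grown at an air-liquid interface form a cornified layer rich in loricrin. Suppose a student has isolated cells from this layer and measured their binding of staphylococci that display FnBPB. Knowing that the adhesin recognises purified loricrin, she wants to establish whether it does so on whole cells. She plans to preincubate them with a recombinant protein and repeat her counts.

When an adhesin also promotes aggregation, the competitor should come from a different adhesin with the same ligand. Here ClfB's binding domain is suitable. FnBPB's domain may exchange one attachment site for another by joining to bacterial FnBPB, giving clumps and undiminished counts even without supplemental zinc. The student should compare both domains and nonbinding ClfA, at equal molarity, against buffer, recording totals and the share of bacteria clumped. Selective inhibition by ClfB implicates shared ligands, though not loricrin uniquely. The proposed bridge is tentative, and predicts that domain-coated plastic will retain only FnBPB-bearing bacteria.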